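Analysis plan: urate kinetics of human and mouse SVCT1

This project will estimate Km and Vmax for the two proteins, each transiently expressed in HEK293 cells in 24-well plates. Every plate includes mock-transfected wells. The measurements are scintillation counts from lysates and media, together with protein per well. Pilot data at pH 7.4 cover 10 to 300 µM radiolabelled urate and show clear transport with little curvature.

Rationale. Defining the curves requires millimolar urate, which is hard to dissolve at neutral pH, so we intend to work at pH 10. We expect both proteins to retain roughly 100% of their five-minute uptake. Halving that expectation for dianion formation, then reducing it again for stress, could understate activity more than twofold. Such a calculation assumes that transport tracks bulk monoanion and peaks at neutrality, and neither assumption is safe. Because support for the tolerance rests on little replication, we will verify it first.

1. We will measure uptake of 10 µM labelled urate at pH 7.4 and pH 10 in sodium-matched Krebs–Ringer buffer. The alkaline solution will contain 20 mM CAPS, which cannot be relied on to buffer the neutral one.
2. Clearance will be cellular counts per milligram of protein per minute, divided by counts per microlitre of medium. Mock clearance will be subtracted at each pH.
3. Incubations will last five minutes, provided that time courses show this to be within the linear phase.
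4. For each protein, we will estimate the alkaline-to-neutral clearance ratio with a 95% confidence interval. A ratio near one, with intact cells, will permit a full series at pH 10 up to 1.5 mM. If uptake changes substantially, we will instead report neutral clearance over the soluble range.
5. Rates will be net clearance multiplied by total urate concentration, with no ionisation correction. We will fit v = Vmax × S/(Km + S) and flag any Km near the highest concentration as poorly constrained, which is likely for the human protein.
6. As a cross-check, we will test urate against tracer ascorbate at pH 7.4. Simple competition predicts a remaining fraction of 1/(1 + [urate]/Km), although inhibition may prove stronger than the alkaline Km implies.

Reporting. Constants will be identified as pH 10 values, since matching tracer uptake establishes only similar Vmax/Km. All physiological experiments will remain at pH 7.4.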